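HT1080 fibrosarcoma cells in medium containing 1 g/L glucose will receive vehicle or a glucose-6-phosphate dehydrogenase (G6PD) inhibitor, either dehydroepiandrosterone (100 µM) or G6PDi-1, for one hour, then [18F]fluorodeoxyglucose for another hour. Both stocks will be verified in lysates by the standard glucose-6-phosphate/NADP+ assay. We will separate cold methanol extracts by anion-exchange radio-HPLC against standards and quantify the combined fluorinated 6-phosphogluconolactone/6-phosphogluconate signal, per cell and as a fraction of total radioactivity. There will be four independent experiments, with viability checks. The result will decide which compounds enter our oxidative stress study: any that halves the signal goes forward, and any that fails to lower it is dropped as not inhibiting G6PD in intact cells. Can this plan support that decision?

I need an unchanged signal to mean that G6PD was not inhibited, so I should check what sets that signal. Fluorine-18 has a half-life of 110 minutes, which leaves time for labelling and HPLC with decay correction. Glucose at 5.5 mM competes with the tracer equally in every arm. Dehydroepiandrosterone could reduce uptake, but expressing product as a fraction of total radioactivity largely handles that. Viability checks and lysate assays cover dead cells and bad stocks.

The lysate assay uses the natural substrate, though. In cells, the enzyme must oxidise trace fluorodeoxyglucose-6-phosphate, a much poorer G6PD substrate, in competition with glucose-6-phosphate. Meanwhile, hexose-6-phosphate dehydrogenase in the endoplasmic reticulum accepts a broader range of sugar phosphates, including those altered at carbon 2. It would make identical products, so HPLC standards cannot tell me which enzyme was responsible.

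How much would that matter? If G6PD supplied 40% of the signal, even complete inhibition could not halve it. If it supplied 10%, a perfect inhibitor would probably disappear into the scatter of four experiments. I don't know the split in HT1080 cells, but the substrate preferences give me no grounds to assume G6PD dominates.

Spare capacity matters too. Resting cells generally run G6PD far below its maximum because NADP+ is scarce and NADPH inhibits it. If demand uses a few percent of capacity, a compound could disable most of the enzyme while rising NADP+ restores nearly the same flux. That compound might still work well under oxidative stress, which is exactly where it is wanted.

Either effect could make me discard a real inhibitor, and more replicates would fix neither. I need the natural substrate, with demand high enough to use up the reserve.

So this plan cannot support the decision. I would instead measure labelled 6-phosphogluconate by LC-MS after a short carbon-13 glucose pulse during a brief, sublethal oxidant challenge. I would include G6PD-knockout cells to establish that the signal depends on the enzyme and how far it can fall, then judge both compounds against that range.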